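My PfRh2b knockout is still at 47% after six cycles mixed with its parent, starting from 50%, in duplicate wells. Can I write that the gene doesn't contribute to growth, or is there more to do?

You can write that the knockout has no detectable growth defect under your culture conditions. Going from 50% to 47% over six cycles works out to a cost of about 2% per cycle, which duplicate wells can't distinguish from zero. For comparison, a 5% cost would have left you near 42%, and a 10% cost near 35%.

"Doesn't contribute to growth" goes too far, because the Rh and EBA ligands overlap in function. PfRh2b knockouts are known to grow well in ordinary red cells while relying on different receptors, so your result is the expected one.

For publication, I'd bring this to three independent competitions, each with freshly mixed synchronous rings and a different blood donor. If you've used only Albumax, run 0.5% Albumax and 10% human serum in parallel, adapting each line to each medium for two cycles before mixing. Losing a ligand can cost little in Albumax and a lot in serum, though that may not hold for PfRh2b. Sample at the same stage every cycle or two, fit the natural log of the knockout to parent ratio against cycle number, and report the mean slope with its confidence interval for each medium. Include known mixtures, such as 10%, 50% and 90% knockout, to show that your readout would register a change. Extend to 10 or 12 cycles only if a cost of a few percent matters to your argument. Also confirm that your parent expresses PfRh2b and the knockout has lost it, since some laboratory lines make little or none.

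If you want to know whether the gene contributes to invasion, compare both lines over one cycle in untreated cells and cells treated with neuraminidase, trypsin, both together, or chymotrypsin. The PfRh2b receptor resists the first two enzymes and is sensitive to chymotrypsin, so the double treatment is a good place to look for a defect.

If this is just a supporting observation, you could write now: "The knockout showed no appreciable growth disadvantage against its parent over six cycles in untreated erythrocytes in medium containing [your supplement] (50% initially and 47% finally; one experiment in duplicate wells)."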